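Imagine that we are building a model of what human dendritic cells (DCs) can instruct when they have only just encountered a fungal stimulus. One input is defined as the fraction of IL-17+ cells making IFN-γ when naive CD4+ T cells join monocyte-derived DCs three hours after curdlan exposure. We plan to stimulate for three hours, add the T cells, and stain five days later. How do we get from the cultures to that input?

Begin with how the counts arise. A DC receives curdlan at time zero and meets T cells at time t. After five days of co-culture, let A be the number of T cells making IL-17 without IFN-γ, B the number making both, and N all the live CD4+ T cells analyzed. The total IL-17+ frequency is (A + B)/N, and the co-producing fraction is f = B/(A + B).

The DC changes while it waits, so f depends on t. Active TGF-β restrains IFN-γ co-production, and briefly primed DCs supply too little of it. Thus f is about three quarters when t is 3 h and about a fifth when t is 48 h. Trouble arises when someone measures the first value and presents it as the characteristic response to curdlan. That broader question calls for 48 h priming with a short arm as a control.

Here, however, the definition of the input fixes t at 3 h. The model concerns newly stimulated DCs, and their limited supply of active TGF-β is part of what it should capture. Priming for 48 h would estimate a different quantity. The planned measurement is right whether the shortage matters at the first contact or throughout the culture.

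The procedure follows directly.

1. Stimulate each donor's DCs with curdlan for 3 h, staggering the starts if necessary to keep that interval exact.
2. Wash all samples alike, and combine them 1:1 with naive T cells.
3. After five days, restimulate with a secretion inhibitor present and stain for both cytokines.
4. Count A, B and N, and calculate both ratios for each donor. If A were 100, B were 300 and N were 10,000, the IL-17+ frequency would be 4% and f would be 0.75.

Run the experiment as planned, and enter f in the model as the value for DCs primed for 3 h.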